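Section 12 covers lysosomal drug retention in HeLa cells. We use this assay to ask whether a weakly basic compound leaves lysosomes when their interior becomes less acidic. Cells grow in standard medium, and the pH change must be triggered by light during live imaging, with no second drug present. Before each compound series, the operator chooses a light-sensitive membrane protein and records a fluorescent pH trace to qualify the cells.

The usual choice is a proton-conducting channel such as ChR2, but permeability is a poor guide while V-ATPase is pumping. In HEK293T cells, lysosomal ChR2 increases acidity and reduces it only after pump blockade. Here it could strengthen the trapping you meant to release.

1. Express lysosome-targeted NpHR3.0-mCherry with lysosomal pHluorin. This chloride pump provides alkalinisation without a second drug.
2. Collect a baseline under faint 488 nm excitation, then add 594 nm stimulation. Look for a gradual increase over one to three minutes, because pHluorin brightens as acidity falls.
3. Subtract background and normalise to baseline, giving F/F0, so that cells with different expression can be compared. Actual pH values require calibration.
4. Use the weakest stimulation that works, and require a flat trace from cells with only mCherry and pHluorin under the same light. This excludes illumination artefacts.
5. Begin compound measurements only after confirming the direction in HeLa cells, since the supporting evidence covers just one line. Monitor pH throughout, as the shift may not persist.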